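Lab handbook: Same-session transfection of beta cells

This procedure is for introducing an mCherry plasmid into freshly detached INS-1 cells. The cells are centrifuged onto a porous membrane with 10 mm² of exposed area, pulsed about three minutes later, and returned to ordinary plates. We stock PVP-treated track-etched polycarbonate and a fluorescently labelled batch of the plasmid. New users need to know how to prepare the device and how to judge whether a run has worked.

1. **Have the membranes coated with alumina before you begin.** Request about 12 nm by atomic layer deposition at 90 °C. This step matters most. Spinning brings cells to the pores, but a tight seal probably also requires rapid adhesion. Expect very few positive cells on the stock membrane or on bare polycarbonate, even with good pulses, and dramatically more on alumina. Do not count on fibronectin as a substitute at this short delay.
2. **Use 200 nm nominal pores at about 0.6% porosity.** The coating narrows them by twice its thickness, to about 176 nm. Larger pores kill more cells, while sparser pores reach fewer. Pores per cell ≈ porosity fraction × (cell diameter / pore diameter)², or about 15 for a 10 µm cell using nominal values.
3. **Load 27,000 cells and spin at 200g for one minute.** This gives about 2,700 cells/mm².
4. **Set the membrane on 0.2 mg/ml labelled plasmid in water and pulse.** With electrodes 0.5 mm apart, begin with two 40-second trains of 28 V, 200 µs pulses at 40 Hz.
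5. **Measure the label straight away.** This reports delivery before expression or cell loss can confuse it. Run untreated cells for background and a pulse-only sample for electrical damage.
6. **Reseed a known number, then record mCherry and total cells at 48 hours.** Viability dyes overlook cells that have floated off. Losses confined to plasmid samples suggest trying less DNA, although more cells may then be missed.
7. **If uptake is poor, look for clumping before increasing the voltage.** Cells that gather together on a spare membrane over about five hours are probably adhering badly.

The sealing explanation is inferred, and the evidence covers one cell line and is thinnest for fibronectin. Qualify any alternative surface beside alumina at our three-minute delay.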